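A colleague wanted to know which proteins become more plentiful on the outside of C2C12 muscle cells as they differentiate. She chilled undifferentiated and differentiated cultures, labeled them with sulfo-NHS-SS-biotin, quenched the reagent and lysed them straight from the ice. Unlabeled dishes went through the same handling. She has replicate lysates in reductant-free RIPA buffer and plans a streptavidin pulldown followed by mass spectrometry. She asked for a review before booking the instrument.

Capture all the labeled protein, just as she proposes. Her cells stayed cold from labeling to lysis, so the biotin marks the surface pool she wants to measure.

The same reagent needs more care when cells are warmed to allow endocytosis and then stripped with MesNa. Any label left outside is then mistaken for uptake. With internalized fraction f and surviving surface fraction r, the false share is r(1 − f) / [f + r(1 − f)]. If that share matters, one masks intact cells with free streptavidin, washes before lysis and subtracts a never-warmed, stripped control for each peptide. Residuals vary among labs and support for masking is limited, so both would need a local check.

Her experiment has no uptake period and no strip, and masking would hide the very proteins she is after. She should continue as usual:

1. Complete 20 minutes of cold lysis, and clear at 18,000 × g for 10 minutes.
2. Take equal amounts of protein from each sample, and dilute 1:4 in PBS with protease inhibitors.
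3. Bind to immobilized streptavidin, keeping reductants out because they would cleave the label.
4. Wash with detergent and high salt to remove loosely bound material.
5. Elute with 150 mM MesNa in PBS containing 0.1% Triton X-100.
6. Remove the detergent, digest and analyze every sample in the same way.
7. Use the unlabeled dishes to recognize proteins that simply stick to beads, and compare the remaining proteins across biological replicates.

As in any surface preparation, she should look for strong enrichment of cytosolic proteins, which could indicate that damaged cells admitted the reagent. She can then report her differences as changes in labeled surface abundance. The plan is sound, and she can book the instrument.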